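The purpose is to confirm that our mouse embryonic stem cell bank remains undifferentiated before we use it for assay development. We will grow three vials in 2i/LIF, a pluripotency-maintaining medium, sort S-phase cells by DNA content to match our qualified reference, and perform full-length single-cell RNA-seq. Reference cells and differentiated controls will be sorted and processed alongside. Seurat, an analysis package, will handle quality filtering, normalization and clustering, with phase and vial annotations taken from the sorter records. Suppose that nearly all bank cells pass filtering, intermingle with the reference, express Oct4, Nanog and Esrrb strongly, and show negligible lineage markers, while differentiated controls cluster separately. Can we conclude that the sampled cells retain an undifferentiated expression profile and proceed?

Sorting for S phase is the first thing to consider, because it decides which cells we see. Naive mouse embryonic stem cells spend much of their cycle in S phase, whereas differentiating cells lengthen G1. If 60 percent of stem cells and 20 percent of differentiated cells were replicating, a culture that was 10 percent differentiated would look about 4 percent differentiated after sorting. That would matter for an estimate of whole-bank purity, but our conclusion concerns the sampled cells, and the reference was selected in the same way.

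A DNA-content gate also admits some G1 and G2 cells, so a few sorter labels will be wrong. However, Oct4, Nanog and Esrrb are expressed throughout the cycle in 2i/LIF, and the same spillover affects the reference. A mistaken phase label cannot give a differentiated cell a pluripotent transcriptome. Likewise, filtering could preferentially remove unusual cells, but nearly all cells pass, leaving little room for a hidden population.

Could normalization or shallow sequencing make different cells look alike? The differentiated controls went through the same processing and still separate, so the relevant differences survive the analysis. Any one lineage transcript can be missed in a cell, but missing a whole program across many cells is improbable. Strong Nanog and Esrrb also provide positive evidence, since both fall early in the exit from naive pluripotency, while Oct4 lingers.

The medium itself favors naive cells and could deplete differentiated ones after thawing. Yet we are assessing cells as recovered in their maintenance medium, so that selection is part of the culture we mean to qualify. Agreement across three vials also makes one lucky thaw an unlikely explanation.

Yes, on those results we can conclude with good confidence that the sampled cells retain an undifferentiated expression profile, and we can proceed with assay development as planned.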